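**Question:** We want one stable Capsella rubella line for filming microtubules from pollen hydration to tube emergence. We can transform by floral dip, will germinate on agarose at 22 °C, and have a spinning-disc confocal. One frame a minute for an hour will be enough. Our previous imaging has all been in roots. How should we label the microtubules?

**Best answer:** Most people would worry about bleaching, but sixty spinning-disc frames are a light dose. I'd think harder about the change of cell type. A reporter reveals a structure only if it gathers there above background, and a cell can build the structure perfectly well while leaving the reporter dispersed. Carry tagged tubulin over from roots, and you might spend months making a line whose grains show only haze.

That can happen in Arabidopsis grains, even with pollen tubulins under native promoters, and EB1 fusions can fail too. The cause is unproven and labs report mixed results, so for Capsella this is a suspicion to test.

I'd start with LAT52::mCherry-MBD, the MAP4 microtubule-binding domain tagged at its N-terminus, which can label both stages in Arabidopsis. Make a moderately fluorescent line homozygous, and require filaments in grains as well as tubes. Confirm normal germination, growth and fertility, then compare both stages with anti-β-tubulin staining of wild-type Capsella pollen, discarding lines with extra bundles.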